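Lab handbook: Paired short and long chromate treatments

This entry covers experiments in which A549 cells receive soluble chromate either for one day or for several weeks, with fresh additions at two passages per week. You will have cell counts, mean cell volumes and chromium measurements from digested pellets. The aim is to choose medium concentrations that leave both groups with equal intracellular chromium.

Establish the long-term level by measurement, then adjust the one-day dose to meet it.

1. Run a two-week pilot with weekly readings to confirm a plateau. Never project upward from day one, because the level can settle about two thirds lower even in redosed, slower-growing cultures.
2. Hold harvest density, medium volume and time since dosing constant, because each can affect the reading.
3. Divide chromium amount by the product of count and mean volume, and deduct untreated background. This makes different pellets comparable.
4. Calculate acute test dose × chronic burden / acute test burden, since uptake is roughly proportional to dose. An answer below the chronic dose is plausible.
5. Test doses from about a third to three times that answer at the chronic density, and interpolate. The expected gap is not widely confirmed, and equal density may reduce it.
6. Verify the final match in sister cultures, because levels can drift.
7. Assay cells and medium one day after feeding and before the next feed, because harvest readings can hide peaks and depletion.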